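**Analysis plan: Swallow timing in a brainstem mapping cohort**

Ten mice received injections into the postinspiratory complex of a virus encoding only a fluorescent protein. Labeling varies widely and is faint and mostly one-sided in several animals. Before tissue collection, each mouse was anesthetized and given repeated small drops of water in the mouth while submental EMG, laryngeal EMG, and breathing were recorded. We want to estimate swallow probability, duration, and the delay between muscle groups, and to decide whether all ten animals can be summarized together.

**Rationale.** All ten mice will enter one conventional analysis. Patchy expression matters when the labeled neurons carry an opsin and are used to drive the response. In that setting, there is preliminary evidence that light can activate both muscle groups in reversed order for the length of the pulse, so these events must be scored apart from swallows. Here the virus supplies only a marker, and water triggers swallowing through the normal sensory pathway. The number and distribution of fluorescent cells do not determine which neurons are recruited.

**Procedure.**

1. We will rectify and smooth the EMG with fixed settings, and set each channel's detection threshold from its baseline before water delivery.
2. We will identify a swallow as a brief, coordinated submental and laryngeal burst following a drop, accompanied by a pause in breathing. The respiratory trace will help distinguish swallows from rhythmic laryngeal activity.
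3. Each delivery will be scored as swallow or no swallow within a response window held constant across animals. A second reader will resolve unclear events and movement artifacts.
4. Probability will equal deliveries followed by at least one swallow divided by all usable deliveries.
5. Duration will run from the first burst's onset to the last burst's end. Delay will equal laryngeal peak time minus submental peak time and is expected to be positive.
6. If a mouse repeatedly fails to swallow, we will review its anesthesia record, water delivery, and electrode signals. Any exclusion will be documented with its reason.
7. We will average measurements within each mouse, then report cohort means and confidence intervals with the mouse as the unit of analysis.

**Use of histology.** Labeling quality will determine which brains are suitable for anatomical mapping. Faintly labeled animals will contribute to the swallowing results on the same terms as the rest.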